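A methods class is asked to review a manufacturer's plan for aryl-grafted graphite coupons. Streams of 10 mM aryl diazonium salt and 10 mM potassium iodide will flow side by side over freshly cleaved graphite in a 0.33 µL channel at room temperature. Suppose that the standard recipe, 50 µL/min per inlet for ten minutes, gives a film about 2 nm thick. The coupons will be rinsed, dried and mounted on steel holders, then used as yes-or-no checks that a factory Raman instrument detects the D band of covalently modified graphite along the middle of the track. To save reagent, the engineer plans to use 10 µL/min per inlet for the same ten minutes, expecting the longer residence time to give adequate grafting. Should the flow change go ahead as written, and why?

The change shortens the reagent supply but leaves the surface exposed for the same ten minutes. Residence time rises from 0.33 µL ÷ 100 µL/min, about 0.2 seconds, to 0.33 µL ÷ 20 µL/min, about one second. The question is whether that could remove the D band from the middle of the track.

Starvation is unlikely. The slower stream still delivers 100 µL × 10 mM = 1 µmol of diazonium, whereas a molecular layer needs roughly a nanomole per square centimetre. Transport to the wall is slower, but the streams interdiffuse further, and with equal flows they still meet near the middle.

Longer residence could divert more radicals into aryl iodide and oligomers, leaving a thinner or partly physisorbed film. That would matter for a thickness standard. The D band, however, comes from bonds to the graphite lattice, so only the first layer counts, and it need not be complete.

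Iodide does more than initiate the reaction, since it also yields iodine and triiodide. These do not readily intercalate graphite or create lattice defects under such mild conditions, so a false D band is improbable. They can corrode steel, but the coupons are rinsed and dried before mounting.

Nitrogen bubbles and insoluble products are a more plausible risk, because slower flow clears them less effectively and they could mask patches. Yet the channel is still flushed about once a second, and patchiness would have to be extensive to defeat a yes-or-no reading along the track.

The change should go ahead as written. A clear central D band is expected with fairly high confidence, although the film need not remain 2 nm thick. The one precaution is to read the first slow-flow coupon along its midline on a Raman instrument known to work, so that a blank coupon cannot be mistaken for a factory instrument fault.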